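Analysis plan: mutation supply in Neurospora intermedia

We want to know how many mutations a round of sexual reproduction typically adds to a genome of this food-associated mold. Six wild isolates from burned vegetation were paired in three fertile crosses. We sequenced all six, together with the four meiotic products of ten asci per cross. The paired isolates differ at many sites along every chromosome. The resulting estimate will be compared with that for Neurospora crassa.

Mutations in a Neurospora ascus come largely from repeat-induced point mutation (RIP), which acts while the parental nuclei are still separate. Wild origin does not guarantee this activity. In N. crassa, the Mauriceville isolate (FGSC 2225) is largely deficient even with a proficient mate. A similar parent here would roughly halve its cross's average while leaving RIP plainly visible.

Whether our isolates include such a strain is unknown, so all six will be assessed individually.

1. We will inspect each rid sequence for damaging changes.
2. Each 2:2 mutation will count once per ascus and be assigned through linked parental variants. Any 3:1 events will be listed apart.
3. Counts in duplicates, 400 bp flanks and remaining DNA will be divided by their simulated recovery fractions, summed by parent, and divided by ten.
4. Abundant clustered C-to-T or G-to-A changes in duplicates will establish competence. A few scattered changes will suggest deficiency and prompt a repeat cross with a proven partner.

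The species comparison will use the mean and range of proficient genomes on both sides. Deficient isolates will be tabulated separately.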